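Dear student,

A scalp recording with no response at a pulsing tone's central frequency is easily read as a brain that isn't following the tone. Yet some healthy listeners respond detectably only at a weaker side frequency, possibly because their neural sources cancel at the centre. A centre-only test counts them out.

Chemists meet something similar when cataloguing sugar-bearing peptides by mass spectrometry. One workflow exports only sugars listed in a particular database, so others are identified and then dropped, however many runs are added. In both cases, the rule demands something that one kind of real case lacks. Now consider your project.

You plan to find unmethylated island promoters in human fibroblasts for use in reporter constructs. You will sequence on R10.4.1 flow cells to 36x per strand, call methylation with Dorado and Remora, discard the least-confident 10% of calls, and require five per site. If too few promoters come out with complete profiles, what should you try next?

Your confidence cutoff is also one entrance test for unlike candidates, and those it suits badly will keep failing. Certain island sites are your side-frequency listeners and unlisted sugars, probably because the caller finds them ambiguous in nearly every read. They appear to be mostly unmethylated, so you could pass over the very promoters you want. Unlike a database, a confidence score doesn't exclude absolutely, but extra depth may still rescue few.

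Even at 36x, this filter can leave about 10% of island sites below five calls, where mean coverage predicts under 1%. So before ordering flow cells, keep the threshold fixed and count the sites that have five or more calls before filtering and fewer afterwards. Divide by all sites, separately for islands and for CpG-rich and CpG-poor promoters. If that explains your gaps, try another caller or a looser threshold. Readmitted calls may be wrong, so check the recovered sites against bisulfite data before choosing your promoters.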